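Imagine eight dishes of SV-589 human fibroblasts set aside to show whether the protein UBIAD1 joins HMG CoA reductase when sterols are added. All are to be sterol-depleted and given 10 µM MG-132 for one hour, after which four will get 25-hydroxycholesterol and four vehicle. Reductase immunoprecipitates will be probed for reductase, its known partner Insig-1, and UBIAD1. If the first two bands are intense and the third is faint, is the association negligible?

Calling it negligible would dismiss a real interaction measured under conditions that underrepresent it.

Write the specific signal for any partner as S = P − G, where P is its band in the reductase precipitate and G its band with control IgG. If B is the reductase recovered and r the partner recovered per unit of reductase, then S = B × r.

Sterols send reductase to the proteasome, and MG-132 blocks that loss, raising B. The usual reasoning assumes that r holds steady, so every partner should gain. In sterol-treated SV-589 cells, Insig-1 does gain, but the UBIAD1 signal falls. Strong reductase and Insig-1 bands thus cannot certify UBIAD1 recovery. The equation also shows why S is the quantity to judge: S/B can fall merely because B grows.

To raise S for UBIAD1, leave MG-132 out:

1. Deplete sterols for 16 hours using 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Give vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. Binding appears within 30 minutes and persists as reductase declines. Add no geranylgeraniol, a lipid that inhibits this binding at 10–20 µM.
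3. Extract for 30 minutes at 4°C in PBS with 1% digitonin, 5 mM EDTA, 5 mM EGTA and protease inhibitors.
4. Centrifuge at 20,000×g for 10 minutes at 4°C.
5. Save an input sample, then precipitate the supernatant with reductase antibody or control IgG.
6. Blot inputs and precipitates, and compare S between sterol and vehicle. Expect less reductase and Insig-1 than the drug would give.

A student asks, "Why does the drug do that, and don't we need to know before changing the protocol?"

The cause is unknown, and the equation only describes the signals. The advice rests on UBIAD1 recovery being higher without the drug, whatever the explanation. Run all eight dishes without MG-132.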